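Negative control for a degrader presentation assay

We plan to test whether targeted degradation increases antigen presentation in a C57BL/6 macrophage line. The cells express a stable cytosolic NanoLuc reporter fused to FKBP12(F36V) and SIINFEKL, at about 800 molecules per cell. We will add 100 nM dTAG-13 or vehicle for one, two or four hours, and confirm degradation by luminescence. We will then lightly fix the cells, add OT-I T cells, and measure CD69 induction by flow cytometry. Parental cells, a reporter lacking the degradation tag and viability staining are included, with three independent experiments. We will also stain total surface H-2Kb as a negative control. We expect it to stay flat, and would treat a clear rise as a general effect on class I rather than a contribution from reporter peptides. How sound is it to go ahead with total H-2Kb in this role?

At about 800 reporter molecules per cell, there is very little SIINFEKL available to change total H-2Kb. A macrophage typically carries tens of thousands of surface Kb molecules or more. Even if every reporter yielded a surface complex, you would add a few percent at most, and the real yield should be far lower because most peptides are destroyed before loading. Continued synthesis over four hours is unlikely to close that gap. OT-I cells can respond to a handful of complexes, so CD69 could rise while total Kb looks unchanged.

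The control would be less suitable if dTAG-13 supplied many other peptides. It binds cereblon through a thalidomide-like group, and such groups can recruit additional proteins for degradation. However, mouse cereblon handles the classic thalidomide targets poorly, and the other end of the molecule strongly prefers F36V to native FKBP12. I would expect little bulk effect at 100 nM. If the compound or a contaminant did activate the macrophages and raise class I, that is exactly the general effect you want this stain to catch, and it should also appear in your parental and untagged cells.

SIINFEKL also stabilizes Kb, which is why adding it can raise surface staining on cells that lack a normal peptide supply. That takes far more peptide than this reporter can deliver, so it does not threaten your interpretation. Nor should destruction of a few hundred extra molecules burden the proteasome enough to lower presentation of other proteins.

On the staining side, macrophage Fc receptors can bind the antibody, and OT-I cells carry Kb of their own. Both could blur a small shift, but neither undermines the logic of the control. Dying cells are already covered by your viability stain. A flat result will argue against a broad change in class I abundance, while the untagged reporter tells you whether any CD69 increase depends on targeted degradation.

I am confident that total H-2Kb is sound in this role, and that a clear rise should be read as a general effect. Go ahead as planned, staining macrophages from wells without T cells and using your usual Fc block.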